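Living systems keep clearing, replacing and compensating while we wait to measure them, and an early effect can be gone before we look.

Brain imagers meet this when they inject a little manganese into mouse cortex to trace its connections by MRI. Even distant targets can brighten within hours and dim by the following day, probably because the supply runs down while clearance continues. A next-day scan undersells those connections.

Stem cell biologists meet it when they test many differentiation factors in one dish. Strong factors change gene expression within a day, but also slow division and increase death. Unchanged cells take over, and a late harvest loses the very hits being sought.

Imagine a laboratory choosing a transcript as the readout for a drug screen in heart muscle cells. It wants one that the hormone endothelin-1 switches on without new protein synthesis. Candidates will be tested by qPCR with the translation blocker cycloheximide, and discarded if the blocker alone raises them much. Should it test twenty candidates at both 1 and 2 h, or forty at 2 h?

The larger survey leaves the start of the response unobserved, which is where a short-lived difference would lie. The fading brightness and the disappearing cells correspond here to a temporary deficit in RNA. Under cycloheximide that deficit can fill in, probably because the drug stimulates stress pathways and prevents production of proteins that shut genes off. The laboratory could build its screen on a readout that depends on new protein after all.

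Twenty candidates is the better choice. A transcript can look untouched at 2 h, and respond little to the blocker alone, yet lose 20–80% of its induction at 1 h. It is then probably a "second phase" transcript. Measure untreated, hormone-only, blocker-only and combined cells at both times, and at 30 minutes for faster candidates. Choose a readout whose inhibition remains below 20% from the moment it first rises.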